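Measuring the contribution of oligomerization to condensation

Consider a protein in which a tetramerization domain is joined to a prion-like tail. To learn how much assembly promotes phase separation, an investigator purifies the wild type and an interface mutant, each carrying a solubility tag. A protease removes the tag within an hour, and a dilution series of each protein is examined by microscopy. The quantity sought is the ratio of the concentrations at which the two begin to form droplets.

This ratio depends on when the samples are scored. An oligomer may condense promptly, whereas a fully cleaved, weakly interacting mutant can remain clear for 10–12 hours before separating. Scoring at the end of digestion therefore exaggerates the mutation's effect, and wells that are clear at two hours do not establish even a minimum ratio.

Prepare the mutant series from tagged stock, extending it to 300 µM or more where feasible. Add protease, seal at once against evaporation, and verify cleavage separately. Incubate at a fixed temperature for at least 12 hours, then score both constructs at one time, chosen to suit the slower. Repeat the imaging at 24 hours, and continue if either threshold is still falling. Count round droplets only, excluding fibrils and aggregates.

Express each threshold as the interval from the highest clear concentration to the lowest with droplets, stating buffer, temperature and time. It remains an apparent threshold unless equilibrium is demonstrated. The 12-hour guideline rests on limited evidence, and a time course may justify a shorter wait for other proteins.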